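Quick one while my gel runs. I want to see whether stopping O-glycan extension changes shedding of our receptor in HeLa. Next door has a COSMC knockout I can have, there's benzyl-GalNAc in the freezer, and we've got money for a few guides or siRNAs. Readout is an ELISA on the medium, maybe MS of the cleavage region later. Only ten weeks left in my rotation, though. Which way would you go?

Take the COSMC knockout, along with its parental line, and add a COSMC rescue to rule out clonal differences. Order that plasmid today.

- In weeks 1 and 2, confirm the phenotype by flow, looking for high VVA and low PNA after sialidase. Check the ELISA against a blot, since truncated glycans can change antibody binding.
- In weeks 3 to 6, compare parental, knockout and a rescued pool in three independent experiments. Collect serum-free medium for 4 to 24 hours for basal shedding, or after an hour with 100 nM PMA. Include 10 µM marimastat to test metalloprotease dependence.
- Keep the remaining weeks for repeats and a pilot MS run, freezing spare medium as you go. The knockout's simpler glycans will help there. COSMC is only the synthase's chaperone, so traces of core 1 can persist even without PNA staining. Your line may have none, but check by searching for Hex1HexNAc1 alongside Tn.

Normalize shed receptor to receptor in the lysate, and check surface levels, because altered trafficking can look like altered shedding.

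If the clone or rescue disappoints, use two or three C1GALT1 guides and sort a VVA-positive pool, which takes about three weeks. I'd skip siRNA, since residual enzyme often keeps extension going. Benzyl-GalNAc, at 2 mM for 48 to 72 hours, makes a quick pilot, but it also disturbs sialylation and trafficking.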